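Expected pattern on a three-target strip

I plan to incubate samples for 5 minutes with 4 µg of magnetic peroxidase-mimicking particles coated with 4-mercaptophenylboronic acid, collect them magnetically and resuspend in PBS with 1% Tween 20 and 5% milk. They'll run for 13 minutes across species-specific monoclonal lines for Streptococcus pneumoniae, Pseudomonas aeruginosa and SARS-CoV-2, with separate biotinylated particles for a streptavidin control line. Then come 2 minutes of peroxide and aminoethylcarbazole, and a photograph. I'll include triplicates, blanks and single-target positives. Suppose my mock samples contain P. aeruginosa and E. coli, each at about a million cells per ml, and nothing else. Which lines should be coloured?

Boronic acid binds diols in surface sugars and glycoproteins, so the particles act as a general label and will collect both P. aeruginosa and E. coli. Specificity comes from the strip, where each monoclonal antibody retains its own organism with the attached particles. Those particles then catalyse oxidation of aminoethylcarbazole by peroxide, depositing a red-brown product.

Such an indiscriminate label might seem liable to colour every line, either by binding antibody glycans or by riding on E. coli. However, the particles meet the antibodies in 5% milk, whose abundant sugars and glycoproteins compete for free boronic acid groups, while milk protein and 1% Tween suppress nonspecific sticking. Labelled E. coli has no particular reason to stop at species-specific lines. Two minutes of development should leave background faint, and your blanks and single-target positives would reveal direct sticking or crossover between lines. Nor should E. coli exhaust the label: 4 µg is very roughly a hundred million particles or more at typical sizes, against a few million cells in a millilitre.

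You should therefore see two coloured lines, the P. aeruginosa line and the streptavidin control, which captures the biotinylated particles independently of the sample. The S. pneumoniae and SARS-CoV-2 lines should remain blank, and the E. coli should travel past without producing a line.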